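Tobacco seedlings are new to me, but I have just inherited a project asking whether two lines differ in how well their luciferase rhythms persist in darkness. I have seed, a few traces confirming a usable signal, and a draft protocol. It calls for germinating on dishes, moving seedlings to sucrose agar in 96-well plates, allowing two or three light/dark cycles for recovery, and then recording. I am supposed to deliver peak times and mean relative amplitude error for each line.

The customary plan is to let seedlings recover and then average the successful fits, but the recovery may weaken rhythms while the average hides the damage. In Arabidopsis, a few light/dark cycles in wells can increase damping and fit failures, with each cycle delaying phase by around an hour. That evidence is from one laboratory, and I cannot assume tobacco behaves alike.

I will first sow one batch and transfer portions so that they receive zero, one, two or three cycles in wells before entering darkness at the same dusk and age. I will fit the same stretch of at least three cycles by FFT nonlinear least squares and compare damping, second-peak phase and percentage of failures.

Each unfitted seedling gets a relative amplitude error (RAE) of 1, making my score (sum of fitted RAEs + number unfitted) / number loaded. If that rises with the length of stay, recovery is doing harm. Both lines will then get the same, shortest workable stay, ideally with transfer just before the dusk when recording starts.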